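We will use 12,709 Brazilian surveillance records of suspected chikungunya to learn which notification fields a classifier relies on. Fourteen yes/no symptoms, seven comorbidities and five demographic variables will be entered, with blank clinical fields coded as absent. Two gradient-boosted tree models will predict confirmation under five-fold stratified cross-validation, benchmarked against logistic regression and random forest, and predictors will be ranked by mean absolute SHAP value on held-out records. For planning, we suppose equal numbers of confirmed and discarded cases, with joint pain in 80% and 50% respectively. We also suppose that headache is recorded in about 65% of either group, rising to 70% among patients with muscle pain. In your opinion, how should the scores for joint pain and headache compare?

I'll follow each symptom from the patient to the score. It must first be reported and written down, and anything left blank becomes an absence. That can dilute a real symptom or turn thoroughness of form filling into a predictor. However, I take the planning percentages to describe the fields as entered, so those losses are already included. Incomplete forms would have to differ greatly between the groups to give headache much hidden value, and its equal recorded frequency gives me no reason to expect that.

Next the fields enter the model. Joint pain at 80% versus 50% gives an odds ratio of four, or about 1.4 in log odds. Headache gives an odds ratio of one. Both are binary and present in 65% of records overall, so neither has an advantage in available cuts or prevalence.

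Could headache pick up credit through muscle pain? If muscle pain predicts confirmation, headache could acquire a small conditional effect despite having no marginal one. But a rise from 65% to 70% is a weak link. Supposing that muscle pain occurs in 60% of patients and differs by twenty points between groups, I get a headache effect of roughly 0.1 in log odds, less than a tenth of the joint pain effect.

Finally, SHAP converts the fitted effects into contributions, and averaging their absolute values discards the sign. Fitted noise therefore cannot cancel, even on held-out records, and headache will score slightly above zero. With about 10,000 training records per fold, that floor should be low. Joint pain might share some credit with related symptoms, but it would have to lose nearly all of it to close the gap.

I expect joint pain to score clearly above headache in both boosted models. My rough estimates of mean absolute SHAP are 0.6 log-odds units for joint pain and 0.1 or less for headache.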